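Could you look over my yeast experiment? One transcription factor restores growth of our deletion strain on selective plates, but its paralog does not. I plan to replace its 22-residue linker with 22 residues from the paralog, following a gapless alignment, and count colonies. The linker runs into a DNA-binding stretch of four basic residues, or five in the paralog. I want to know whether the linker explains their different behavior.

Your alignment probably counts one of the paralog's five basic residues as linker. Importing it lengthens the DNA-binding stretch, which could itself cost you colonies.

Match the two stretches at both ends, with a gap inside the shorter. End the donor piece before its first basic residue and keep all four of the recipient's, even if the protein gets shorter. The effect is hard to predict in yeast, so plate versions with and without the extra residue beside wild type at matched expression. Only their shared defect counts against the linker.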